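Two hours in detergent can turn a negative hepatitis E antibody test positive. Virus grown in culture may carry a membrane, even when it lacks the protein normally responsible, and antibodies cannot neutralize it until that wrapper is removed. Any test can miss what its reagents cannot touch.

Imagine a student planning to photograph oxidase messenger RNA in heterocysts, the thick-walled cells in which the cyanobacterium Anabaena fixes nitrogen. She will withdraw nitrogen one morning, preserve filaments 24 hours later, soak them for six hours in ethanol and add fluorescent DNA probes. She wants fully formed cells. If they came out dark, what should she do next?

She too is sending a detector through a covering, where exclusion looks just like absence. Her probes face the heterocyst envelope much as antibodies face the viral membrane, and she could conclude that an active gene is off.

The virus suggests harsher stripping, but Anabaena happens to offer another way. Its heterocysts accept labeling until around hour 20, show nothing at hour 24, and can be labeled again at hour 48. The probable explanation is an envelope that starts tight and slackens, although the timetable comes from only one strain.

She should therefore sample on both sides of the blank, at about 18, 24, 36 and 48 hours. A probe for ribosomal RNA, which every cell contains, should reveal when entry is blocked. When late cells light up, she must not assume that they are newcomers just starting to differentiate. Faded pigment plus a thick envelope under ordinary illumination identifies the mature cells she wanted.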